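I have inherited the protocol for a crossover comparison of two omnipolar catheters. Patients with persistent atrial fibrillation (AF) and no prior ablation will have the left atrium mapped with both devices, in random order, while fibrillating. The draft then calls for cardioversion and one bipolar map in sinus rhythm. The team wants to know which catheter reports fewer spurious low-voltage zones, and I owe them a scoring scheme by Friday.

What would it take to win under this draft? A catheter would only have to overlook tissue that looks healthy in sinus rhythm. But some of that tissue really does lose voltage at AF-like rates, and it could account for the great majority of disappearing zones. I could end up penalising the more sensitive device. Randomising the order cannot help, because both devices face the same slow reference.

I need a fast reference too, so I will specify the following.

1. Between cardioversion and ablation, we will collect full bipolar maps at 600 ms and then 250 ms. Fast pacing goes last because it may restart AF. One reference catheter, one set of settings and one proximal coronary sinus pacing site will serve for both.
2. We will keep only beats captured 1:1 and pause for falling blood pressure. Anyone unable to sustain 250 ms will have their fastest tolerated interval logged and be analysed apart.
3. I will require similar density on all four maps and pair points within 3 mm along the surface. Low will mean under 0.5 mV everywhere, and very low under 0.2 mV.
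4. For each device, I will score an AF zone as fixed when low at 600 ms, functional when only the fast reference is low, and unconfirmed when neither is. A zone that is normal at 600 ms and lacks fast data stays indeterminate.
5. I will tabulate the classes and compare devices within patients using (fixed + functional) / all AF zones assessed at both rates.

Evidence across devices is thin, so I should verify for each that AF voltages lie closer to the fast map than the slow one. I will also see whether the ranking survives different overlap requirements and a second pacing site. Even a clear winner will tell me nothing about whether ablating its zones helps.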